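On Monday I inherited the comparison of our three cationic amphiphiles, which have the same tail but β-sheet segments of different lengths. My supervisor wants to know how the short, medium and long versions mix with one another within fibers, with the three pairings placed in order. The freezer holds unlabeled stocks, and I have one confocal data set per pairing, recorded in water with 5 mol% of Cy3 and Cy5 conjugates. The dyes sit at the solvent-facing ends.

The customary route is to sort the pairings by mean cross-correlation, but that trusts label bias to cancel. Even sparse dyes placed far from the β-sheet can give a different mean and distribution when they switch monomers. I could image all month and only become more certain of a biased number.

My plan is therefore as follows.

1. I will obtain Cy3 and Cy5 versions of each monomer, making six conjugates, and prepare each pairing both ways, making six co-assemblies.

2. I will combine monomers in hexafluoroisopropanol, dry them, take them up in dilute acid and titrate slowly with base. All comparisons belong on the plateau of circular dichroism (CD) near 220 nm, since residual micelles would distort CD and exchange.

3. I will score each fiber by zero-shift normalized cross-correlation and keep the assignments apart, as pooling need not cancel anything. If switching dyes changes the order, or shifts means by roughly the differences between pairings, I will not rank from images. They could still show large blocks or self-sorting.

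4. I will record CD on unlabeled composition series at constant total concentration. From each signal I will subtract xθA + (1 − x)θB, the pure signals weighted by mole fraction. A remainder exceeding replicate error suggests mixing. No remainder suggests segregation, though it means little if the pure signals are alike.

5. I will dilute unlabeled 1:1 copolymers and pure polymers 100-fold into D2O and verify that fibers remain. The three masses differ, so mass spectrometry can track each fully deuterated fraction over minutes to days. I will fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the fast-exchanging share. Convergence indicates mixing, whereas segregated partners stay distinct even if both slow. Between segregated pairings that share a fast monomer, stronger slowing of it suggests less segregation.

My supervisor will get the order on which CD and exchange agree. It will be qualitative, because neither measures block length.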